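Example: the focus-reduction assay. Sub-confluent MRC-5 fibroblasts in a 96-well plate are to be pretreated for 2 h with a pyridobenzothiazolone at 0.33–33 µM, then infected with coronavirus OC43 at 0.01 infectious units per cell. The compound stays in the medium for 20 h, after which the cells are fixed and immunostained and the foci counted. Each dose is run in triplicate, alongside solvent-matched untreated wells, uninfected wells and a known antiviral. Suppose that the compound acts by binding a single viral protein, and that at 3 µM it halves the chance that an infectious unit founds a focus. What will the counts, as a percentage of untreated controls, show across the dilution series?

I start with what a focus represents. With roughly 10,000 cells per well, this inoculum gives around 100 foci, enough to count and mostly well separated. Almost every infected cell receives only one infectious unit, so the count should track the chance that each unit succeeds. Twenty hours allows limited secondary spread, so I expect little distortion from merging or satellite foci.

I do wonder whether the compound could sicken the fibroblasts and lower counts that way. To change the curve, it would have to remove or disable a substantial fraction of the cells within 22 hours. Nothing given suggests this, and the halving at 3 µM is stipulated to come from binding a viral protein. Toxicity might trim the highest dose, which a parallel viability measurement would reveal, but few foci would remain there anyway.

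I therefore expect a falling sigmoid against log concentration, crossing 50% at 3 µM. For simple, non-cooperative inhibition, the percentage remaining is 100/(1 + C/3), with C in µM. That gives roughly 90% at 0.33 µM, 75% at 1 µM, 50% at 3 µM, 23% at 10 µM and 8% at 33 µM. A single target does not guarantee that exact slope, but it is my best starting prediction.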